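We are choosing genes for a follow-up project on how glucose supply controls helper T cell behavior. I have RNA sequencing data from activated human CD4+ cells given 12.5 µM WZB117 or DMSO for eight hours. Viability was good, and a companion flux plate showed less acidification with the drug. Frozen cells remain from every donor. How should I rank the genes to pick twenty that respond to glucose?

Your ranking depends on what the drug inhibited. In activated human CD4+ cells, respiration can suffer at just 1 µM WZB117, about a hundredth of the dose that shuts down glycolysis. Your list could therefore include responses to impaired respiration. The evidence is limited and inconsistent, so thaw cells and check first.

1. Measure starting oxygen consumption (OCR) and acidification with glutamine but no glucose.
2. Give parallel wells DMSO or 1, 5, 12.5, 25, 50 or 100 µM drug for 25 minutes. Divide final OCR by starting OCR and normalize to DMSO. This is the decisive number, since there is no glucose import to block yet.
3. Supply 1 g/L glucose, then 4.5 g/L 2-deoxyglucose to verify glycolytic acidification. Inhibition equals one minus the drug-to-DMSO ratio of the glucose-induced rises.
4. Require strong inhibition with control-range respiration and viability across donors, also under your eight-hour culture conditions.

Every dose may fail. If yours does, label the dataset as inhibition of both pathways. Then rank candidates by whether glucose withdrawal reproduces their change and add-back reverses it.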